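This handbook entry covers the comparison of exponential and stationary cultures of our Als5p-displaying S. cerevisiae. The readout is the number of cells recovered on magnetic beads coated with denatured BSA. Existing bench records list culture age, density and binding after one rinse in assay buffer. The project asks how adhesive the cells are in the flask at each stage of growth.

A quick result from rinsed cells would credit the culture with adhesion acquired at the bench. Pelleting once and resuspending gently can lift Als5p binding roughly 1.7-fold, and nobody should assume that factor is equal at both ages.

1. Grow cells in synthetic medium containing 50 mM MES, pH 5.5, and confirm the pH at sampling. This makes rinsing unnecessary.
2. Measure density on a disposable aliquot, so that vigorously mixed cells stay out of the assay. Dilute gently with matching medium if needed.
3. Swirl briefly and pipette 1 mL slowly. Never centrifuge or vortex baseline samples, because force activates the adhesin. This step matters most.
4. Shake with one bead per ten cells at 170 rpm for eight minutes. By about fifteen, the assay itself activates cells.
5. Capture the beads, wash once gently, release cells for twenty minutes in 1 M NaOH, and read bead-free OD600 against our calibration.
6. Before adopting any buffer exchange, rehearse it in the culture's own medium at both ages. Only agreement with unspun cells shows that the handling is harmless.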